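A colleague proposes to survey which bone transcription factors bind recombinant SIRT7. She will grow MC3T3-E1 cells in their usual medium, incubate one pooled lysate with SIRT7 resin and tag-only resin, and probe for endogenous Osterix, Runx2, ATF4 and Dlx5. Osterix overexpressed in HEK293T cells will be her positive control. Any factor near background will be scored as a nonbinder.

This design risks scoring Osterix as negative while the control looks excellent. The overexpressed HEK293T protein binds strongly untreated, whereas SIRT7 collects little from untreated MC3T3-E1 cells. Giving those cells the sirtuin inhibitor nicotinamide before lysis allows capture, so she should do that for Osterix.

The same improvement isn't established for Runx2, ATF4 or Dlx5. For these, she should compare equal amounts of pretreated and vehicle lysate, correcting for tag-only background and each lysate's input. I recommend splitting the living cultures into those two arms before the survey begins.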